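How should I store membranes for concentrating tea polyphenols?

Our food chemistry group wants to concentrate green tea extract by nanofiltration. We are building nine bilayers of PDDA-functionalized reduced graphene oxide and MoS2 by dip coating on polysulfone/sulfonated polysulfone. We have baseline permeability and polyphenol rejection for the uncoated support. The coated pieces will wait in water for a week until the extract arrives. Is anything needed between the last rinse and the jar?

Dry them at 60 °C for 10 minutes before they go into the jar. Keeping them continuously wet seems safest, but charge attraction alone may not stop a fresh coating from peeling away in water, which would let your polyphenols through. Brief drying appears to seat it against the support. Avoid complete drying, which collapses the support's pores. With your nanosheet polycation, expect to sacrifice roughly a fifth of the permeability. Evidence for the improved adhesion is only visual, so soak dried and undried offcuts and look for floating brown film.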